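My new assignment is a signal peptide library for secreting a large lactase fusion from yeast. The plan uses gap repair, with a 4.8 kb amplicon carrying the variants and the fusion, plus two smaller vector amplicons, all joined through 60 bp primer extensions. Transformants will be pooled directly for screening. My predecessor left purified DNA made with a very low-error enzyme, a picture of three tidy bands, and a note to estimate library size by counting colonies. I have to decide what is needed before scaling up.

Pooling means I cannot pick around bad clones, so I need to know what a colony represents. It could be just marker and origin joined together. If the long insert has poor ends, many could be, and my count would overstate the library.

Would I have noticed? One overlap is little more than 1% of this insert, so the picture cannot tell me, and neither can absorbance. The enzyme's low error rate describes miscopied bases and makes no promise about finished ends.

My order of work will be as follows.

First, I get a pair of primers, around 20 nucleotides each, for the extreme tips of each amplicon's overlaps. I must keep the original long primers out of this reaction, because they would supply the very sequence I am looking for.

Second, I run PCR on dilutions of the purified pieces. I add a blank and, if the freezer has one, a verified finished plasmid from this design.

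Third, I interpret the lanes. An empty insert lane beside a working plasmid control points to truncated ends. Two empty lanes mean the assay needs work. A band is only partial comfort, since a minority of good molecules could produce it.

Fourth, anything that fails gets made afresh from the starting template with another polymerase and goes through the same check. PrimeSTAR GXL is my first candidate. I dislike giving up fidelity in a library, but occasional substitutions should cost less than wholesale loss of inserts. Redesigning primers or halving the insert can wait, and passing pieces stay as they are.

Fifth, I do a pilot with about 50 fmol of each piece and check all three junctions in random colonies. Usable clones are roughly total colonies multiplied by the fraction correctly assembled. A few empties are normal, whereas consistently missing junctions on both sides of one piece send me back to remake it. Any hit I reuse gets sequenced.

This failure is sparsely documented and has been inferred from PCR alone. If I do switch enzymes, I will include the inherited insert in the pilot to learn whether switching helped.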